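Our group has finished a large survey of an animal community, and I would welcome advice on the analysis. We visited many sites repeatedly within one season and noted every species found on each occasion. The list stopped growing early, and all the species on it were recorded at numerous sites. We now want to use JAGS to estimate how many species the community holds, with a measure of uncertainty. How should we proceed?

Records like these arise through two chance events: a species occupies a site with probability ψ, and is then detected on a visit with probability p. Across S sites and J visits, it escapes entirely with probability [1 − ψ(1 − (1 − p)^J)]^S.

1. Build a multispecies occupancy model augmented with all-zero species. Give each species an inclusion indicator w, model site occupancy as Bernoulli(wψ), and define richness N as the sum of w. Use Beta(0.001, 1) for inclusion probability and normals with a standard deviation near 2.25 for logit-scale community means.

2. Run a pilot and average the escape probability over its community distributions. Yours will probably be close to zero. Values beyond about 15–20% tend to bring easier mixing but wide, often inflated estimates.

3. If it is near zero, prepare for poor convergence of N. Good data would seem to promise an easy fit, yet this is where indicators mix worst, and R-hat can exceed 1.5 or be infinite. Do not count on extra iterations. One untested explanation is that an indicator can switch only while its species occupies no sampled site, which is rare for an included, widespread species. Other samplers, parameterizations or priors may behave differently.

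4. Check your own fit by starting chains with none, some and many of the unseen species included. Plot N for each, because chains stuck at the observed count can pass for a precise answer. Assess the hyperparameters separately, as they often converge anyway.

5. Enlarge the augmentation until fewer than 1% of draws lie in the highest tenth of the span between the lowest sampled N and the ceiling, or cap N at a known regional pool.

6. Compare priors and covariates, and inspect the lower tail of detectability. Exaggerating that tail inflates N, while understating it deflates N. Nearly undetectable species can never be ruled out.

Publish the estimate together with the missed fraction and any persistent sticking.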